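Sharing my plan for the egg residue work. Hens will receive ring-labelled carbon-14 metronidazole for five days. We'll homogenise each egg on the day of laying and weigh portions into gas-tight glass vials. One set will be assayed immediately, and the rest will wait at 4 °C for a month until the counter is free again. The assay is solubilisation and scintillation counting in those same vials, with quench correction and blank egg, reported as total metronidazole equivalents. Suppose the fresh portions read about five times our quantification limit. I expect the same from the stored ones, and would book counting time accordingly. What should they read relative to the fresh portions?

The stored portions spend a month at 4 °C, so I first wonder whether metronidazole will survive. It may not, since it could be reduced, degraded or bound to egg protein, and microbes could grow. That would matter for an assay of the parent drug. Here, however, the measurement is total carbon-14 after solubilising the whole portion, so metabolites and bound residues count just as the parent does.

Could the label itself go missing? With a half-life of about 5,730 years, carbon-14 loses roughly a thousandth of a percent in a month. Escape as carbon dioxide or another volatile would require extensive breakdown of the labelled ring, which I expect to be minor in the cold. The vials are gas-tight, and only label that had reached the headspace could be lost on opening. Anything adsorbed to the glass stays in the vial that gets counted. Because the portions are weighed beforehand, later separation or moisture redistribution cannot change the amount sampled.

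Next I ask whether aged egg would count differently from fresh egg. Its colour or pH might shift, but quench correction deals with changes in efficiency. Alkaline solubilisers can cause chemiluminescence, though that applies to both sets and is covered by ordinary counting practice and the egg blank. At five times the quantification limit, a small background drift between sessions should not threaten the measurement.

None of these gives me a credible reason for a systematic difference. I expect, with high confidence, that the stored portions will read essentially 100% of the fresh ones, within normal replicate and counting error, and so still about five times the quantification limit. Go ahead and book the same counting time per vial.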